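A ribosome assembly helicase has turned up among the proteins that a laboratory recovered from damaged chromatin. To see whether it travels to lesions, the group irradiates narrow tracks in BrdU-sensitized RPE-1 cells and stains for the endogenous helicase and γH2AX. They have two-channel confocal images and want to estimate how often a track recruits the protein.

A track becomes visible when enough mobile protein binds there to stand out. Let T be the total nuclear protein and f the fraction held in nucleoli. In a simple model, the available pool is (1 − f)T, and the added track signal is k(1 − f)T, where k describes recruitment.

When f approaches one, that signal is small even if k is substantial. Exposures set for bright nucleoli hide it further, so direct scoring undercounts recruitment.

The remedy must therefore lower f while preserving k. For EXOSC10, treatment with 40 nM actinomycin D for one hour before irradiation lowers f by preferentially inhibiting RNA polymerase I. Micromolar doses also inhibit polymerase II and impair recruitment, lowering k.

That benefit is known only qualitatively, in HeLa cells, so the helicase needs a pilot. If its staining is mainly nucleolar, titrate around 40 nM for the lowest releasing dose, and confirm continued nucleoplasmic transcription with ethynyl uridine. Include drug-only and irradiated drug-free controls, then divide helicase-positive γH2AX tracks by all γH2AX tracks.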